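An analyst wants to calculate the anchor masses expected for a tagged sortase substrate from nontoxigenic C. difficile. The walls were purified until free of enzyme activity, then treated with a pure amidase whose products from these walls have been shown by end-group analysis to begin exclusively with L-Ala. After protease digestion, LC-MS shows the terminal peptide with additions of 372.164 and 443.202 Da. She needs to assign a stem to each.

The usual approach derives stems from the bond that the releasing enzyme is supposed to cut, and its flaw is that an annotation may not predict the products. Intact C. difficile treated with CD27L, for instance, can yield stems beginning at D-Glu. A trimmed tetrapeptide then passes for an untrimmed tripeptide, and fragments are needed to distinguish them.

Here, however, the walls carry no active hydrolases, and the cut has been established chemically on the same material. The ordinary derivation therefore holds.

Sortase joins the protein's sorting threonine to meso-diaminopimelate (mDAP) in a stem. The amidase separates that stem from muramic acid, leaving L-Ala first, and the protease shortens the protein without altering the stem. Each amide bond forms with loss of water, so the added mass is simply the sum of the residue masses.

L-Ala, D-Glu and mDAP contribute 71.0371 + 129.0426 + 172.0848, or about 372.164 Da. A fourth residue, D-Ala, adds another 71.0371 Da, giving 443.202 Da. She can assign the peaks to the ordinary tripeptide and tetrapeptide, both beginning with L-Ala.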